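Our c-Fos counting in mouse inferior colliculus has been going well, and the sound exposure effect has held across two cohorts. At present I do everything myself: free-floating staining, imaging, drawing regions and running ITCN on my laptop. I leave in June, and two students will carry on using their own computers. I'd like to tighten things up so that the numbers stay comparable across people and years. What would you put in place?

Your method is working, so I'd freeze it and have both students reproduce your numbers before June. Staining and region drawing are the likeliest sources of drift.

1. Write down the protocol, including habituation, exposure calibration, time to perfusion, antibody lot and incubation times. Compare new lots with old on spare sections.
2. Balance exposed and control animals within every staining run and student. Include reference sections, banked in cryoprotectant at −20 °C, to reveal batch changes.
3. Fix the objective, pixel size, illumination and exposure, and keep raw files on lab storage.
4. Make an illustrated guide to atlas levels, boundaries and borderline cells, and save every ROI.
5. Give both students a copy of your ImageJ and ITCN versions. ITCN exists in two versions, one apparently without a threshold field, so a fresh download could change the counts. Note where yours came from, and screenshot the width, minimum distance, threshold and dark peaks settings.
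6. Assemble about 20 reference images with your ROIs and counts. Saved ROIs should give identical numbers on each computer, while redrawn ones should agree within about 10%, without a consistent offset. Repeat this yearly and after any software change.
7. Count blind, and compare each cohort with its own controls, since absolute counts drift more than relative effects.

The most useful rehearsal is for each student to process spare tissue using only your written instructions. Every question they have to ask you belongs in the protocol.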